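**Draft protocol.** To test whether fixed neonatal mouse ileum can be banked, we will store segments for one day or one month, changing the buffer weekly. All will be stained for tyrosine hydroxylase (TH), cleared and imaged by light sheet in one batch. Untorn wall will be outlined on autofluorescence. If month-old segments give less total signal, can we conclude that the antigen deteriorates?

**Comments.** Variation between staining runs is the obvious worry, but the single batch answers it.

The extra liquid changes matter more, because each could dislodge a loosely held layer, and removal resembles decay. Biosensors offer a similar trap with a different trigger, reading low when antigen binding makes captured antibody fall off.

Here the outer muscle can peel almost invisibly, carrying off the myenteric plexus. You might then blame the antigen for absent tissue. Bright incoming axon bundles could also skew either group. Before drawing a conclusion:

1. Blinded to storage time, inspect 3D surfaces of both channels for exposed submucosa.
2. Retain only wall with complete myenteric and submucosal plexuses, rejecting segments that have none.
3. With TH visible, excise bundles arriving from outside.
4. Compare excluded fractions, and see whether the deficit persists in intact wall.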